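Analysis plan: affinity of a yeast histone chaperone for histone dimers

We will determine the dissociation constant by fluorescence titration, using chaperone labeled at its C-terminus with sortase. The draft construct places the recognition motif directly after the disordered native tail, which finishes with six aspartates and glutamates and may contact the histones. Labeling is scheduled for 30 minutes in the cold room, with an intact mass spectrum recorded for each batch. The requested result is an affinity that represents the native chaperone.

Six acidic residues sit immediately before the motif, where they can retard ligation despite the tail's disorder. The scheduled labeling would probably leave much unlabeled chaperone, which could compete for histones and distort the fitted affinity. The following work therefore precedes any titration.

1. We will insert a single glycine ahead of the motif and retain the one behind it. Ten residues of glycine and serine should react faster, but would alter a possible binding region more.
2. We will move labeling to room temperature and expect it to take hours. A four-hour pilot, sampled half-hourly, will use the dye peptide at its production concentration. This check matters because the remedy is established for very few proteins, and a modest dye excess may slow the reaction.
3. We will calculate conversion from deconvoluted peak areas as product / (product + substrate + hydrolyzed protein), assigning solvent adducts to their parent species. Production batches will be stopped at the plateau.
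4. We will compare labeled and native chaperone in an independent histone-binding assay, since even a small insertion cannot be assumed to preserve function.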